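Which make more organoids, newborn or adult mouse pituitary cells? In the rich medium designed for adults, there's little to choose between them. Remove several supplements and the newborn cells pull far ahead, possibly because they already make some themselves. A standard condition can bury one competitor's real strength.

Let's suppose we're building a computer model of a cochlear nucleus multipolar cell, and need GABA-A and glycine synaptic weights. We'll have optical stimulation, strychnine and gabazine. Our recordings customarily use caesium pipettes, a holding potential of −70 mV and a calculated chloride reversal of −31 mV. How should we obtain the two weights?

Notice that custom offers us one condition for two contributors, and whichever it suits less will be undervalued. The receptors are our two ages, and voltage is our medium. You couldn't deduce this from the analogy, but GABA currents can reverse around −65 mV while glycine currents reverse around −50. Divide both by the calculated driving force and both weights come out too small, GABA's especially. Our model would inherit that distortion.

The explanation is open, and other labs get mixed results, so check in each cell. Evoke responses from −105 to +15 mV, repeat in strychnine, and make sure gabazine abolishes what's left. Correct the voltages for junction potential and series resistance, and subtract to reveal glycine. Then give the model each component's measured reversal, and base the weights on their slope conductances at −60 mV.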